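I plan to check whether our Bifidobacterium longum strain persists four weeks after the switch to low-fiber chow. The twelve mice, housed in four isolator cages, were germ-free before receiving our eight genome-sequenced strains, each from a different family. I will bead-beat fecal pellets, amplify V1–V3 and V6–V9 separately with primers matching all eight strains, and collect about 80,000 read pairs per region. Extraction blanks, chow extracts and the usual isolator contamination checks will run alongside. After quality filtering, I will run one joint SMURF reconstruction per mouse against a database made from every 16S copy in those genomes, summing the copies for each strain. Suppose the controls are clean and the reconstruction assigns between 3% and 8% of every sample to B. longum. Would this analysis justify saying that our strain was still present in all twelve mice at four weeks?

A 16S sequence usually cannot identify a strain, but your mice make that inference much easier. They began germ-free and received eight known organisms from different families, so only one resident should produce anything resembling a Bifidobacterium sequence. Another B. longum would have had to enter the isolator. Routine checks might miss such a close relative, but with clean controls there is no reason to suppose that one arrived and replaced yours.

Could the reconstruction assign it reads that belong to something else? A restricted database is risky when the sample contains organisms missing from it, whereas yours covers the whole inoculated community and every 16S copy. Differences between families far exceed the errors left after quality filtering. Your primers match all eight strains, and bead-beating deals with the tough bifidobacterial wall. The amplicons are long enough that some read pairs may not overlap, but SMURF can use the paired ends without merging them. Amplification bias and copy number may shift the percentages, yet they cannot supply an absent organism.

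The size of the signal matters too. At your depth, 3% to 8% corresponds to roughly 2,400 to 6,400 read pairs per region, well beyond ordinary index misassignment. Clean blanks argue against reagent contamination or substantial carryover. Diet ingredients can contain bacterial DNA that passes into feces, but your chow extracts cover that possibility.

DNA can also come from dead cells, although gut contents turn over in hours and you are sampling four weeks after the switch. Leftover material, even recycled by coprophagy, could not remain at several percent of a growing community without being replenished. Cagemates may pass live bacteria among themselves, which would matter if you claimed that each mouse maintained the strain independently. You are asking only whether each still carried it.

So yes, those results would justify saying, with high confidence, that your strain was present in all twelve mice at four weeks. I would run the analysis as you have planned it.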